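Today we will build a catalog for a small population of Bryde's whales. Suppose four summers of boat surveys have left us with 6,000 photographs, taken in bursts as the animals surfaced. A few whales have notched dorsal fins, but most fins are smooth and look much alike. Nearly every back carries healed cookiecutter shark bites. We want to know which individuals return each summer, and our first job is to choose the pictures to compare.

The customary rule is to keep only close, broadside pictures of the whole fin, and here it throws away evidence. Fin outlines foreshorten at an angle, but healed bites are hollows that can show better obliquely, probably through shading. Lose those frames and a returning whale may look new.

So keep anything with readable detail, whatever its angle or distance, including clear views of unmarked whales. For each animal in each surfacing, choose the best picture of every region, side, and angle.

Grade body marks by adding focus (1, 4, or 9) to contrast (1, 3, or 9), lower being better. A sum of 2–4 is excellent, 5–7 good, 10 fair, and 12 or more poor. Angle and fin visibility enter only a separate fin grade, which never disqualifies a scar picture.

Two examiners must agree on each match, using a conspicuous feature and, for plain fins, multiple body marks. The oblique advantage has not been measured, so match a subset with and without those frames and count what they add.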